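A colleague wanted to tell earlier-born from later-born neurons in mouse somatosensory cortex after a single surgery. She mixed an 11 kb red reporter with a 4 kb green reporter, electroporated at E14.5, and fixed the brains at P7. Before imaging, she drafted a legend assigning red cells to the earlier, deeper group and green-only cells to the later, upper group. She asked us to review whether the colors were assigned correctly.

The usual reasoning, that larger plasmids dilute out sooner and mark early neurons, gets the order backward. Smaller DNA apparently travels farther into tissue, reaching older cells already departing the ventricle. Larger DNA stays near surface progenitors, whose later-born offspring settle highest. Her mismatch is useful, but she should expect double-labeled superficial neurons overlapping a deeper, green-only fringe. Because the evidence is limited, she should confirm the reversed legend by comparing distances from the pia within each brain. For co-expression, she would match length and supercoiling.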